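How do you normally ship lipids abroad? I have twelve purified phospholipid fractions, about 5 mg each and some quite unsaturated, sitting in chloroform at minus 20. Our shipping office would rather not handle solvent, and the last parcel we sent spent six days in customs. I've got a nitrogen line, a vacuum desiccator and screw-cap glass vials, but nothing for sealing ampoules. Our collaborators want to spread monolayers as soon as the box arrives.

Ship them as dry films. Evaporate the chloroform under nitrogen in glass vials, give them one to two hours in the desiccator, then flush with nitrogen and close tightly with PTFE-lined caps. Ampoules aren't necessary. Skip BHT, which can disturb monolayers.

Seal the vials in a foil bag with desiccant and an oxygen absorber. Send them on a Monday with ten days' dry ice in a vented box, or use a courier that replenishes it. Email the customs paperwork ahead and keep some of each fraction.

Tell your collaborators to warm the vials before opening and dissolve in chloroform to about 1 mg/mL, adding a little methanol if needed. Include exact amounts, ideally from a phosphate assay, so they can spread immediately, and a TLC image for checking degradation.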